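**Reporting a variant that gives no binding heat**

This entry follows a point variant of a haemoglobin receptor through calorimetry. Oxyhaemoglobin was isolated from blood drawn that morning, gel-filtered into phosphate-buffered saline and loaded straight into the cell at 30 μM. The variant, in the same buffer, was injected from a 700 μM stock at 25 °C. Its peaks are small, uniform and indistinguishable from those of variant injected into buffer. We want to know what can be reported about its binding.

Read this trace in the ordinary way. Handling becomes suspect when oxyhaemoglobin has stood overnight at millimolar concentration without reductant, which can abolish binding, probably by oxidation. This sample went from blood to column to cell on the same day, so there is no reason to remake it with a reductant.

1. Subtract the variant-into-buffer run, because diluting the syringe contents produces heat unrelated to binding.
2. Run the wild-type receptor under identical conditions, because any claim about a mutation needs that reference.
3. Repeat the variant and its blank at another temperature, such as 15 °C. Binding enthalpy usually changes with temperature and could be close to zero at 25 °C.
4. Follow up with a pull-down or NMR, because a weakened variant may still bind while producing too little heat to measure.
5. If both temperatures give flat traces and the wild type binds, report "no binding detected by calorimetry", together with the concentrations, temperatures and independent result. Do not fit a dissociation constant, since a flat line cannot define one.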